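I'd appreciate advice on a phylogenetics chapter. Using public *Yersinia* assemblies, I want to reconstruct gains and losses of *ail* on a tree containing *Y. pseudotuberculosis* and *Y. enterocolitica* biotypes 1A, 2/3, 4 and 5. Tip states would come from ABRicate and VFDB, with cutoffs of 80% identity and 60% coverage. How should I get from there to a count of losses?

Secure the tip states first. Run that way, one VFDB version leaves whole collections of biotype 2/3, 4 and 5 carriers without an *ail* hit, which would put false events on your tree. Other genes still register, as does *Y. pseudotuberculosis ail* in users' experience, so the pattern looks biological. Keep screen negatives only for lineages whose confirmed carriers all test positive in your exact pipeline, with a non-carrier testing negative. Everywhere else, annotate with Bakta 1.10.1 and extract *ail*, which finds the hidden carriers, then reconstruct losses from those states.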